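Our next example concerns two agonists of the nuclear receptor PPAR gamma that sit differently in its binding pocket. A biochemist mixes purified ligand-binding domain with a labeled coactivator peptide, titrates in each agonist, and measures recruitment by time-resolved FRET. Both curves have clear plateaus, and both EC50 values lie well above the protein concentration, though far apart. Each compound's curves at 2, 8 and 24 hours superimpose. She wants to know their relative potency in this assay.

Can she just divide one EC50 by the other? Think about when that gets us into trouble. In cells that secrete a reporter, product collects for hours, and a sluggish agonist can go on gaining apparent potency after its rival has leveled out. The ratio then depends on when you look. You would need complete curves at several times, and a comparison of onset at equally effective doses. Different binding modes and widely separated concentrations might well make you think of that here.

But look at what she has. Her curves lie on top of one another from 2 to 24 hours. The signal reports how much complex exists at that moment, and the mixture has reached equilibrium with both ligands. Neither compound has any catching up left to do.

So yes, she divides. She takes EC50_B / EC50_A, averages the log ratios from independent experiments, and converts the mean and its confidence limits back to a fold difference. She reports that single figure as the relative potency for coactivator recruitment under her conditions, with no further timing experiments.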